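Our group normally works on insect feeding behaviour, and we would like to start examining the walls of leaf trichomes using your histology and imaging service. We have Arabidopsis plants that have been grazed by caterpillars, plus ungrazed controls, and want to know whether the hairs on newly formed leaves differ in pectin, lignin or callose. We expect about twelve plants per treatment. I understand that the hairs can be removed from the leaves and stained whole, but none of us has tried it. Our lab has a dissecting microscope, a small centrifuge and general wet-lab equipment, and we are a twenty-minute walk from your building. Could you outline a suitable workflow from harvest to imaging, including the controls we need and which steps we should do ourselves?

I'd harvest, fix and isolate the hairs in your lab, then take them to the facility for staining and imaging. I can't book or speak for the service, so confirm what it offers, particularly UV or 405 nm fluorescence. Pilot everything on spare plants first.

Mark the youngest leaf when grazing ends, then harvest later leaves at matched positions and ages, at the same time of day. Keep plants separate, since they are your replicates. Put three or four undamaged leaves per plant straight into 70% ethanol to limit wound callose. They will keep refrigerated for weeks. Count hairs on a matched leaf too, as grazing can increase their density.

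Rehydrate the leaves and vortex in PBS with 50 mM EGTA (pH 7.5) and a pinch of fine glass beads, in four 30-second bursts. Remove the leaves, catch the hairs on a 100 µm cell strainer, rinse well and carry them over in buffer. Avoid spinning and pouring, which loses them. EGTA extracts some pectin, so keep exposure identical. If yields are poor, or pectin is your priority, detach hairs with fine forceps under your dissecting microscope instead.

Split each sample four ways. For pectin, use 0.02% ruthenium red for 10 minutes, remembering that it favours unesterified pectin. For callose, use 0.01% aniline blue in phosphate buffer at pH 9 for an hour in the dark. For lignin, use fresh phloroglucinol-HCl, prepared in a fume hood, and image immediately, expecting a faint signal at most. Leave the fourth portion unstained to check autofluorescence.

Include mature stem sections as a lignin positive, wounded leaves as a callose positive, and pectinase-treated hairs as a pectin negative. Mix both treatments within each staining batch, code the samples, and image about 20 hairs per plant per stain at fixed settings. Compare plant means, scoring base, stalk and branches separately because callose is often localised.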